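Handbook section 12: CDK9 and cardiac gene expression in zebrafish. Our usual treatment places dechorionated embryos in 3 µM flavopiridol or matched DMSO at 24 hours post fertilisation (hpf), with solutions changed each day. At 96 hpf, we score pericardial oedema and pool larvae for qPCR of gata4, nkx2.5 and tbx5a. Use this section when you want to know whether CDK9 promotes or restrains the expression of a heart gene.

Do not assign a direction from the 96 hpf pool alone. Despite daily changes, phosphorylation of CDK9's target, Ser2 of RNA polymerase II, can recover by then, and gata4 can swing from reduced to elevated. The early collection matters most.

1. Collect treated and DMSO siblings at about 27 hpf, and again at 48, 72 and 96 hpf. Take RNA and protein each time, so that every expression value has an activity measurement beside it.
2. Blot for phospho-Ser2, Cdk9 and a loading control. Add total polymerase II if you have a working antibody, because otherwise less polymerase looks like less phosphorylation.
3. Calculate R = normalised phospho-Ser2 in treated larvae ÷ normalised phospho-Ser2 in same-age controls. Matching ages removes developmental changes. If R climbs back towards one, suspect adaptation. Plot Cdk9 alongside it, but count a rise only as support, since this protein does not respond consistently across systems.
4. Read each gene's direction from the earliest RNA for which R is clearly below one, when compensation has had least time to act. Flag later reversals as possible rebound even if R stays low, because transcripts can recover independently. Lasting oedema does not establish lasting inhibition, as heart defects can persist after phosphorylation returns.
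5. Test the direction genetically, because flavopiridol also hits other kinases. Measure the Cdk9 protein remaining. A morpholino can remove most of the mRNA yet leave most of the protein, making a negative result uninformative.
6. If only endpoint material exists, report a response to prolonged exposure. State that activity may have recovered and the change may be compensatory, so readers do not take it for the effect of low CDK9 activity.

The recovery timing rests on limited, semi-quantitative work in whole larvae. It is not established that recovery causes the expression rise or that the heart behaves likewise. Check the time course at your dose, in hearts where possible.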